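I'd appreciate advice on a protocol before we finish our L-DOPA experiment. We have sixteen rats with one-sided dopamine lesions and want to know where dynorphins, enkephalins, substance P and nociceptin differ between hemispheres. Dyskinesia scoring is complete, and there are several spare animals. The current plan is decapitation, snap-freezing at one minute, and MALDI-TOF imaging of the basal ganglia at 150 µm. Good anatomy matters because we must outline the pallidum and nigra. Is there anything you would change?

The change that matters most is to inactivate peptidases with heat before anything is frozen. Under your plan they keep cutting until the brain solidifies, and probably again on the slide. Enkephalin can fade from the caudate-putamen while persisting in the pallidum, and nociceptin may never show up.

1. Bring a conductive heat stabilizer to 95 °C beforehand.
2. Put each freshly removed brain into the holder whole, and draw the vacuum.
3. Begin heating by the one-minute mark, with equal timing across rats. Choose the structure-preserving mode for fresh tissue.
4. Allow the full time the instrument sets for that thickness.
5. Freeze, store at −80 °C, and image with root-mean-square normalization.

Many intact peptides should gain about two- to sixfold. The brains will be a little flatter and drier, with small voids, but your outlines should remain workable at 150 µm.

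The size of the benefit is uncertain and depends on peptide and region, so first prepare your spares both ways. Calculate dynorphin A(2–8) over dynorphin A(1–8) region by region. More parent together with less fragment tells you that heating has protected the peptide.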